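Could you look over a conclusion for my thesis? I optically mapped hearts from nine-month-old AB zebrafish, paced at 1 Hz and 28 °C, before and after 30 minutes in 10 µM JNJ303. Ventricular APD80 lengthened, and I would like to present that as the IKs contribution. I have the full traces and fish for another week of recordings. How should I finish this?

That prolongation is probably off-target, because JNJ303 barely blocks zebrafish Kv7.1/KCNE1 (IC50 above 100 µM). Make two checks before crediting IKs.

From your traces, calculate APD80 − APD25 for each heart, before and after the drug. IKs block should lengthen this late phase.

Next week, apply 10 µM E4031 for 30 minutes to block IKr, confirm a stable baseline, and add JNJ303 while maintaining E4031. An IKs effect should grow, since repolarization now depends more on it.

Expect JNJ303 to show neither change detectably. Meanwhile, write that the prolongation cannot be assigned to IKs.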